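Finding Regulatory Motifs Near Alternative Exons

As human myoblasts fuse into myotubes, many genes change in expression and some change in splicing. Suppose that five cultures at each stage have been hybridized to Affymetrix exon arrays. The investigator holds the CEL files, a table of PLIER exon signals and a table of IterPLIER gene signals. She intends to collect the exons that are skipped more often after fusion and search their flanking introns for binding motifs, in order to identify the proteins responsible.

A motif search inherits any bias in its exon list. IterPLIER tends to report larger expression changes than PLIER, so subtracting these tables makes exons look skipped in induced genes and included in repressed genes. The resulting motifs could merely characterize induced muscle genes.

First reprocess the CEL files with RMA at both levels. Calculate the splicing index, SI = ΔE − ΔG, from the log2 exon and gene changes. Plot SI against ΔG, and select exons only once their correlation is near zero. Confirm representative events by RT-PCR before interpreting motifs.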